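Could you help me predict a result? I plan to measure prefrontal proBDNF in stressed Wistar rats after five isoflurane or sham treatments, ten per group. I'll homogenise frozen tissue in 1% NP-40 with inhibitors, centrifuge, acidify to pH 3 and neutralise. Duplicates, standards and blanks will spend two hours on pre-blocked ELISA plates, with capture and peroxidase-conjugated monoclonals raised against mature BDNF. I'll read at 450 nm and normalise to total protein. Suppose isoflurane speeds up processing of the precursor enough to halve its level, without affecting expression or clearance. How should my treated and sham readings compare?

Let's draw the precursor as two boxes, a prodomain joined to the mature domain. Processing cuts the link and leaves the mature box intact. Now we draw our capture and detection antibodies, and both land on the mature box. Nothing in this sandwich requires the prodomain, so we can detect mature BDNF as well as any proBDNF whose epitopes are accessible. Acidifying helps release BDNF from binding partners, but it doesn't separate the forms.

Let's put in illustrative numbers. We start with 40 precursor molecules and 60 mature ones in sham tissue. After isoflurane we have 20 and 80. With production unchanged and the forms cleared at similar rates, we count 100 either way.

What if the antibodies see the precursor less well? That is plausible, given what they were raised against. At half efficiency, our sham reads 80 and our treated sample reads 90. Unequal recognition would therefore probably nudge the signal upward. To get a halving, we would need an assay almost blind to the very protein used to raise its antibodies.

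We might also wonder whether other brain proteins give a background that hides a difference. But they would generally have to bridge two monoclonals on a blocked, washed plate, and supply much of the signal. That is unlikely, and even with zero background we would still miss the fall in precursor.

So we should expect treated and sham readings to be about the same, or slightly higher with isoflurane, even though proBDNF has really halved. To see that change, we need a sandwich with one antibody against the prodomain and one against the mature domain, using proBDNF standards and checking that it tolerates the acid step. Alternatively, we can use a western blot to separate the roughly 32 kDa precursor from the 14 kDa mature form.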